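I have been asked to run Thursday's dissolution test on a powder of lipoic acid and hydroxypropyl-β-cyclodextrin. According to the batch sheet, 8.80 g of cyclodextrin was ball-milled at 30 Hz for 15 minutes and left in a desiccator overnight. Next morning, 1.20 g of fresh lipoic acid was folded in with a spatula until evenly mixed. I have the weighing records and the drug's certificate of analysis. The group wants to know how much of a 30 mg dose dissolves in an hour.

My first job is to decide how much powder holds 30 mg. Seeing lipoic acid and a ball mill on one sheet makes me pause, because heat and shear at the ball impacts can destroy a good part of a fragile, low-melting drug, even in a cooled jar. Had the two been milled together, I would need an HPLC value for intact drug before weighing any doses.

But only the cyclodextrin went through the mill. The lipoic acid arrived a day later and met nothing harsher than a spatula, so milling cannot have reduced its content. The recorded weights are a sound basis for dosing.

The loading is 1.20 g divided by 10.00 g, or 12%. Each vessel therefore needs 30 mg divided by 0.12, which is 250 mg of powder. I will weigh three portions, draw filtered samples over the hour, and express the dissolved amounts as percentages of 30 mg. If the curve rises slowly, I will read that as slow dissolution. In the report I will call the material a physical mixture.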